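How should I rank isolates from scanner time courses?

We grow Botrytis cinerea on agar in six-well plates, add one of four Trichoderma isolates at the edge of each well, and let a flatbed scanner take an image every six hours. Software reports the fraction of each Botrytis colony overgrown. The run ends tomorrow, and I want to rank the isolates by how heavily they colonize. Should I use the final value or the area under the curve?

Both summarize surface spread. However often you scan, you can miss thicker growth and Trichoderma moving between the host and the agar.

Tomorrow, lift all the mycelium within each Botrytis outline, right down to the agar, keeping wells separate. Weigh and grind it, extract a weighed portion, and run absolute qPCR with Trichoderma-specific primers whose target has equal copy number across isolates. Read copies per reaction from known standards, then multiply by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Rank the isolates by mean log10 copies per colony.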